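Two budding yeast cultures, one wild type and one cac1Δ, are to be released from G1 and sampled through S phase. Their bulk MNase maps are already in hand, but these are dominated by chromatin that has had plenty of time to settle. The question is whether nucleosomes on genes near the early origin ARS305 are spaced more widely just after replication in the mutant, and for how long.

Observed spacing reflects genotype plus any response to labelling. That response cancels between strains only if they share it. EdU at 50 μM breaks this condition, since wild type tolerates it while cac1Δ can suffer checkpoint activation and severely impaired replication. The evidence is qualitative, so check against unlabelled cultures.

We therefore want a label that preserves DNA chemistry. Replication is semiconservative, so cells grown on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, then shifted to light medium during G1 arrest, make heavy-light duplexes. Unreplicated DNA stays heavy-heavy. Shift both strains, separate their MNase fragments on CsCl gradients, and compare spacing between the sequenced fractions.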